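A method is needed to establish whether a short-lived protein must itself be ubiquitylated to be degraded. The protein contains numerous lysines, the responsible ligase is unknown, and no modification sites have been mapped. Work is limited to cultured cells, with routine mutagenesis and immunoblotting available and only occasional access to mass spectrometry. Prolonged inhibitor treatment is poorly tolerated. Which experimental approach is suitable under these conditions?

Compare the wild-type protein with a version in which every lysine is replaced by arginine, using a short cycloheximide chase. This requires neither the ligase nor mapped sites, and gene synthesis is easier than serial mutagenesis. Use a lysine-free tag such as HA, express both at similar modest levels, and sample over roughly 0 to 2 hours in 50 to 100 µg/ml cycloheximide.

Check that the mutant retains its localisation and activity or partner binding, because misfolding can change its degradation route. Confirm loss of ubiquitylation by denaturing immunoprecipitation and ubiquitin blotting after only one to two hours of MG132. Stabilisation with loss of conjugates supports a requirement for direct modification, particularly if restoring lysines in groups restores turnover.

Continued degradation does not prove independence, since the N terminus, serine, threonine or cysteine can also accept ubiquitin. In that case, repeat the chase after 30 to 60 minutes with about 1 µM of the E1 inhibitor TAK-243. Unchanged turnover despite depleted ubiquitin conjugates argues for ubiquitin independence, whereas stabilisation suggests either non-lysine modification or a requirement for ubiquitylation of another protein.

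If the lysine-free mutant misfolds, fuse a deubiquitylase domain to the wild-type protein and compare it with a catalytically dead fusion. Save mass spectrometry for mapping sites once these results have narrowed the question.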